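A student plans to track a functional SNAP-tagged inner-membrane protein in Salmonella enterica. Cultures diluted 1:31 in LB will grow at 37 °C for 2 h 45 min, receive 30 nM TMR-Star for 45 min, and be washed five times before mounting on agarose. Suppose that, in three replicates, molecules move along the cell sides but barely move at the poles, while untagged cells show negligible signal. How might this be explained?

I'm starting from the fact that untagged cells are nearly dark, which makes it unlikely that the stationary spots are simply dye stuck at the poles. Both populations should represent tagged protein.

Could the ligand be harming the cells? At 30 nM the exposure is very small, and its benzylguanine group reacts quite selectively with SNAP. To explain the pattern, it would have to cause serious damage, such as polar protein aggregation or membrane retraction, while leaving lateral diffusion intact. I see little reason to expect that within 45 minutes, and watching labelled cells grow on a nutrient pad would be an easy check.

I also wonder about curvature, because some movement at a pole runs along the optical axis and disappears from a two-dimensional track. That could lower the apparent diffusion coefficient by up to roughly half, but the sides are curved too, and movement around the pole would remain visible. It could explain modest slowing, but hardly near immobility.

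Polar aggregates are another possibility, mainly if the fusion is strongly overexpressed. A functional fusion makes them less likely, and I would only pursue this if there were unusually bright foci or refractile bodies.

My reading is that the protein really has two mobility states: it diffuses in the lateral membrane and is retained at the poles, most likely by joining a larger complex or binding an anchored partner. The student can report that, although the tracks do not identify the anchor. Seeing molecules arrive and stop, or losing the stationary pool after deleting a candidate partner, would test this diffusion-and-capture explanation.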